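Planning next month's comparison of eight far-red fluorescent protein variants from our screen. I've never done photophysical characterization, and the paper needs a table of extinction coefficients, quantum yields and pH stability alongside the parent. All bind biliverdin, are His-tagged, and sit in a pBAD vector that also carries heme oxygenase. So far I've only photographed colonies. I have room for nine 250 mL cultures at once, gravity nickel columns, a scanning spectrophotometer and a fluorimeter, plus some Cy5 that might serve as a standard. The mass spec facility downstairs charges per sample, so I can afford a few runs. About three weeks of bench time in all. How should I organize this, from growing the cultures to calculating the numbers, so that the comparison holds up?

I'd purify all nine proteins side by side twice, using week one for a pilot and the first batch, week two for measurements and the second batch, and week three for repeats. The main trap is unequal biliverdin loading, so base extinction coefficients on chromophore concentration.

Use a strain that cannot metabolize arabinose, such as TOP10. Strong induction can leave most chains empty, probably by outrunning the biliverdin supply, so pilot the parent at 0.002% and 0.02% arabinose and choose by loading as well as yield. At an OD600 near 0.6, add arabinose and 0.5 mM 5-aminolevulinic acid, ensure heme oxygenase is expressed, and grow overnight at 20 to 25 °C. Purify on nickel, desalt into PBS, check a gel and store cold and dark. Scan from 250 to 800 nm, recording the far-red peak/A280 ratio as an index of loading. If it stays low, try a tenfold molar excess of biliverdin on an aliquot for 24 hours at 37 °C, then repurify on nickel and rescan.

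For extinction coefficients, the usual convention is to multiply the ratio of the far-red peak to the Soret peak near 390 nm by 39,900 per molar per centimetre, the value for free biliverdin. Apoprotein then drops out, but state this assumption. Scattering, free biliverdin or a porphyrin shoulder near 410 nm will lower the result.

For quantum yields, measure five dilutions of each protein and Cy5, keeping peak absorbance below 0.1. Use identical settings, exciting near 610 nm, and apply the emission correction, because detector sensitivity falls in the far red. Plot integrated emission against absorbance at the excitation wavelength, then multiply the protein/Cy5 slope ratio by 0.27, the usual value for sulfonated Cy5 in PBS. Check which form you have. Run the parent first, since matching its published values validates your method.

For pH stability, dilute into buffers from pH 3 to 10 in half-unit steps, in triplicate, and read after a fixed 30 minutes. Fit the acidic transition for an apparent pKa.

Spend the mass spec runs on the parent and best two variants to confirm identity and covalent attachment. Loaded chains are about 583 Da heavier, so estimate each preparation's occupancy as holo/(apo + holo) from denaturing intact-mass intensities, assuming similar ionization. Report means and ranges, plus brightness (extinction coefficient times quantum yield), and treat differences smaller than the batch variation as ties.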